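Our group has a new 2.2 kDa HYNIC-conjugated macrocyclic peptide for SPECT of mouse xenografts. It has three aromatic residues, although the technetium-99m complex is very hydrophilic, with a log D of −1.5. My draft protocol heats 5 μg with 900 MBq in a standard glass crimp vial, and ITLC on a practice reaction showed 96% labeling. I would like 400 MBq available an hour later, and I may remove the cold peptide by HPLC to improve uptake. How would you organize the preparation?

Replace the standard vial with a silanized one, and make about 15 μg your provisional peptide load. At 5 μg, over 80% of a tracer like this can stay on ordinary glass. Aromatic patches can adhere however negative the overall log D is, and ITLC cannot reveal the loss because you spot only the liquid. A calculation from typical glass binding capacities may predict half the real loss or less.

Your usable dose equals starting activity × recovery × purity × decay factor. For the draft protocol, assume it is below 900 × 0.2 × 0.96 × 0.89, roughly 150 MBq.

First, label 5, 15 and 30 μg in silanized vials, with one plain vial alongside, keeping your planned volume and heating. Draw off each reaction and read both liquid and empty vial in the dose calibrator. Divide the decay-corrected withdrawn activity by the starting activity to obtain recovery. Neither change guarantees complete recovery, and their separate benefits are uncertain. Should plain glass perform well, you can stay with it.

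Second, match mass to activity. The amount in nmol is 1000 × μg / molecular weight, so 15 μg is 6.8 nmol. Dividing 900 MBq by that gives about 130 GBq/μmol. On days when you need less, take a portion of a full batch.

Third, postpone the HPLC step until you have compared biodistribution for purified, unpurified and deliberately carrier-rich tracer, noting the peptide mass per animal. Stripping out cold peptide can cost about half the tumor uptake, as can a large excess. A little probably blocks binding outside the tumor, whereas a lot blocks the tumor itself. Evidence for this is narrow, so locate the optimum in your own model.

Finally, adopt a mass that gives both good uptake and consistent recovery, and verify it at 900 MBq.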